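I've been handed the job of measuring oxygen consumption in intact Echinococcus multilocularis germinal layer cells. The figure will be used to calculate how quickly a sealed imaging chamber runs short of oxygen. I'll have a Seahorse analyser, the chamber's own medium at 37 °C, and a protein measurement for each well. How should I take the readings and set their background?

Wells will hold different amounts of tissue, but the protein measurements deal with that. Choosing a background gives me more pause, because one defined by an inhibitor swallows real signal if the inhibitor fails. These cells can ignore rotenone plus antimycin A, for no known reason, while responding to uncouplers. Subtracting the remainder would erase their respiration, which is why uncoupling is scored as a fractional rise and checked by depolarization.

That error requires an attempt to separate mitochondrial consumption from the rest, and I'm making none. The chamber loses oxygen whichever reaction uses it, so I need the total.

I'll do an ordinary basal measurement. I'll attach about 100 µg of protein's worth of cells per coated well, correct against cell-free wells of the same medium, average the stable readings, and scale by protein to the chamber's load.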